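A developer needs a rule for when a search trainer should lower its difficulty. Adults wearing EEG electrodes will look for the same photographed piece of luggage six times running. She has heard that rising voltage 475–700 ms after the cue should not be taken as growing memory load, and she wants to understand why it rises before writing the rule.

**1. What changes with repetition?**
The generally negative voltage becomes less negative. Response times, errors and contralateral delay activity (CDA), which tracks working memory storage, all decrease.

**2. Why does the voltage rise?**
The cause is unsettled, because scalp recordings sum overlapping sources. A negative slow wave might shrink, or a recognition positivity or lingering N400 effect might overlay an unchanged negativity.

**3. What should she build?**
She should inspect polarity and scalp maps, then log the N2, N400 and late windows separately as voltages. Her difficulty rule should take only response time, accuracy and CDA as inputs.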